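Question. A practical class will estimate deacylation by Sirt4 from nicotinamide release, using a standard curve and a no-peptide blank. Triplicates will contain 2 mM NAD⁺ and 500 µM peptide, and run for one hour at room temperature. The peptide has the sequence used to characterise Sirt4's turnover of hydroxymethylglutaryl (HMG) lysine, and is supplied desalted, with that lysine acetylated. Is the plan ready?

Model answer. Equating a whole signal with one component overestimates it if something else contributes. Free cysteine, for example, reads high when a capping reagent also captures cysteine released from a reversible complex.

For that error to arise here, the peptide would have to provoke nicotinamide release without being deacylated. The HMG version does so: it stimulates NAD⁺ hydrolysis that the blank misses, and only about 40% of the signal represents product.

The class, however, has the acetyl version, for which nicotinamide release and deacylation agree at about 1:1 under these conditions. The plan is ready. Students should subtract the blank, convert the signal with the standard curve, and report one deacetylated peptide for each nicotinamide released.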